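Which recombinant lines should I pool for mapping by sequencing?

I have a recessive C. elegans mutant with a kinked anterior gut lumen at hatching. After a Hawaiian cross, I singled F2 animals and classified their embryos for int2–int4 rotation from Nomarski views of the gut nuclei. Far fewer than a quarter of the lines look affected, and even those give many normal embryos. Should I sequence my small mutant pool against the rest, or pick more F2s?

Reclassify your lines first, including the apparently normal ones. A ring can stay left/right while its nuclei lie dorsal/ventral, so a nearly fully penetrant mutant can appear weak. Your comparison pool may contain homozygotes, and checking only the positives will never find them.

Introduce a gut membrane reporter plus a general one in a second colour, repeating the cross with marked parents if necessary. Take confocal stacks at around 395–440 minutes and view each ring end-on. The midline runs through the ventral neurons and the hypodermis between the dorsal muscle quadrants. Two cell boundaries near that line mean no rotation. Both must shift the same way, giving a dorsal and a ventral cell, before you call a turn.

Reversed turns also pass that test, so follow embryos at about eight-minute intervals from before rotation and check that the right cell goes dorsally.

Nobody knows the nuclear error rate for your mutant. Compare both readouts in the parental strain, with wild type and unc-6 as controls, then pool lines by their membrane scores.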